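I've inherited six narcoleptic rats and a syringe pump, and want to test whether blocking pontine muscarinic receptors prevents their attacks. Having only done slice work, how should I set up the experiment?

Use a randomized, blinded crossover of atropine against aCSF, after confirming on video that all six have regular attacks.

With protocol approval and an experienced surgeon, implant EEG/neck EMG electrodes and bilateral guides ending 1 mm above the oral pontine reticular nucleus. In mice, pontine cannulation plus vehicle infusion can nearly abolish attacks, leaving little to block. Rats may differ, so implant two first. Allow two weeks for recovery, habituate to mock infusions, and compare vehicle with preoperative counts. If attacks become rare, try restoring them with longer recovery or remote infusion before testing atropine.

Pilot around 0.5 µg atropine sulfate in 200 nl per side at 100 nl/min, watching a bubble in the line to confirm flow. Leave injectors in for two minutes, then record the first three dark hours. Repeat each condition twice, at least three days apart.

Score attacks per waking hour using video and EMG, because atropine can slow the EEG, and verify placements histologically.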